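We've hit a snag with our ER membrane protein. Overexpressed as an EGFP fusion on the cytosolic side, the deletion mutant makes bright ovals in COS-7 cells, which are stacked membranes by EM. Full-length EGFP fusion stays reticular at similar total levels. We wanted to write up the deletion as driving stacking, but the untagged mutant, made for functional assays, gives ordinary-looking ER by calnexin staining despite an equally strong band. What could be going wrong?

My best bet is that EGFP is driving the stacking. It dimerizes weakly, and when concentrated on the cytosolic face of the ER it can zip opposing membranes into bright ovals called organized smooth ER (OSER). Your deletion may just make the tag more accessible or mobile, which would explain why the full-length fusion stays reticular.

I would hold the claim and do the following:

1. Put the monomerizing A206K mutation into both EGFP fusions, keeping the linkers unchanged, and run them beside the originals. If the ovals disappear, they depended on tag dimerization.
2. Score about 100 cells per construct in each of three transfections, comparing cells of similar total fluorescence. Equal bands can hide very different levels per cell.
3. Check that you aren't missing stacks with the untagged mutant. Identify expressing cells with an antibody to your protein or a cotransfected nuclear marker, and confirm that calnexin reveals the ovals in your EGFP mutant cells. Antibodies can penetrate tight stacks poorly.

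If the A206K mutant still stacks, try a small HA tag and examine the untagged mutant by EM, ideally near endogenous levels. Stacks without a fluorescent protein would support your original interpretation. Otherwise, report the effect as tag dependent and use the untagged or monomeric versions for functional work.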